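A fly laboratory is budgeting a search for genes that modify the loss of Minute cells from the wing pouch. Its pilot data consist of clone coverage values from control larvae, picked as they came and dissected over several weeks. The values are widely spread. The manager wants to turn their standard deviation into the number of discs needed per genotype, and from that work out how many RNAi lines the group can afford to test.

Repeat the pilot with sexed larvae, and budget for comparisons within one sex and heat-shock batch. Minute coverage is substantially lower in males, so the present spread probably includes avoidable variation.

Let a disc be male with probability p. Within a batch, write the male and female means as M and F, and their variances as Vm and Vf. The pooled mean is pM + (1 − p)F. Averaging squared deviations from it gives

V = pVm + (1 − p)Vf + p(1 − p)(F − M)².

The last term comes entirely from mixing sexes. Detecting a coverage change d, with 80% power at a two-sided 5% level, takes roughly n = 16V/d² independent discs per group. Mixing therefore costs about 4(F − M)²/d² extra discs at equal sex proportions. Use Vf or Vm instead, and allow for controls in every batch.

Measure the gap locally, since the evidence comes from one laboratory. Buying autosomal FLP stocks will not remove it, and a neutral-clone pilot would miss it. Finally, budget for scoring border apoptosis separately. It shows no detectable sex difference, and coverage alone cannot establish altered killing.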